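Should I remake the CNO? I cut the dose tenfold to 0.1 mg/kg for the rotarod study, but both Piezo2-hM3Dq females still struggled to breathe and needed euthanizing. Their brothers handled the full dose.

Remaking it is unlikely to help. Stop dosing these females and talk to your vet. Female Piezo2-hM3Dq mice can develop fatal breathing difficulty at doses males tolerate, probably through activation of airway sensory neurons, though that mechanism is unproven. Even doses above roughly 0.01 mg/kg can cause it, as can intrathecal delivery, and no safe, effective dose is established. Males and Cre-negative females can't tell you what's safe.

Instead, restrict expression with a Cre-dependent AAV delivered locally to the neurons you need, or an intersectional cross that spares airway afferents. Another agonist would activate the same neurons. For AAV, use Piezo2-Cre mice without the hM3Dq allele, or the hazard remains. Restart with a vet-approved pilot, one mouse at a time, watching breathing continuously. Include males as positive controls and analyze the sexes separately.

The sex difference isn't widely confirmed, so also check these:

1. The brothers may express little or no receptor. Re-genotype everyone for both alleles, and compare reporter or tag staining in vagal and dorsal root ganglia. Keep any tissue you have from the females.
2. If you use a floxed-stop allele, test for unexpected germline recombination by PCR, and change breeders if you find it.
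3. The dilution or vehicle may be wrong, especially if the females got a separate preparation. At 10 mL/kg, you need 0.01 mg/mL, or 0.2 mL for a 20 g mouse. Check the DMSO percentage too, and remake it if anything is doubtful, saving the old tube for analysis.

Piezo2-Cre also targets proprioceptors, so rotarod deficits could appear even at a tolerated dose.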